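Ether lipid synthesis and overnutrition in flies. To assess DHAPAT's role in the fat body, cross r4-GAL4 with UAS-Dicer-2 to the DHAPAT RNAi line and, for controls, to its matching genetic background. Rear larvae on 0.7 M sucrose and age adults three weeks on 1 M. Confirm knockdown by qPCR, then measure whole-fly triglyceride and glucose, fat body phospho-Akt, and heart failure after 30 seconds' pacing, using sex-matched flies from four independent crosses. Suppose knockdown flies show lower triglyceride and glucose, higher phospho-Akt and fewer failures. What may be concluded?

I first wonder what the hairpin does besides silencing DHAPAT. Dicer-2 can strengthen off-target silencing, and qPCR cannot exclude that or an insertion effect. Still, an unintended target would have to improve fat storage, glucose, insulin signalling and cardiac resilience together. That is possible because these traits are linked, but DHAPAT, a lipid-synthesis enzyme, is the more economical explanation. The driver, Dicer-2 and background are shared with controls.

Next I consider the sucrose, which also slows development and imposes osmotic stress. Both groups receive it, as they do anaesthesia and pacing. Knockdown flies could simply be eating much less, but I would expect substantial underfeeding to lower phospho-Akt, so that reading is less likely.

The transgene's eye-colour marker could add pigment absorbance to whole-fly colorimetric assays. Extra pigment would tend to raise readings, however, and cannot explain the Akt or heart results.

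I would conclude that fat body DHAPAT knockdown protects against the metabolic and cardiac effects of this diet, implying that the enzyme contributes to them. A second, non-overlapping hairpin would firm up the attribution. The cardiac benefit is probably indirect, and naming ether lipids as the mediators, or calling the effect diet-specific, would require lipid measurements and a normal-diet comparison.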